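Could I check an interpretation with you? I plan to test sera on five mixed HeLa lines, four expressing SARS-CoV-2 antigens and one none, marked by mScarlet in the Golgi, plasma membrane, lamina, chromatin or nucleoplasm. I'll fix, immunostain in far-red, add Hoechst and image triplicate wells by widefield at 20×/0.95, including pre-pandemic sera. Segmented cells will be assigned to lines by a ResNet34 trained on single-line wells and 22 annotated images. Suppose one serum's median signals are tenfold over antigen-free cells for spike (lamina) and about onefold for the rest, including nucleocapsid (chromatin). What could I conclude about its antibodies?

On its face, that serum has antibodies against spike and none detectable against the other three antigens. What gives me pause is that lamina, chromatin and nucleoplasm are all red nuclear patterns, so could the classifier be crediting binding to the wrong line?

For the lamina median to be tenfold up by mistake, about half or more of the cells called lamina would have to belong to another, brightly stained line, while that line's own class stayed at baseline. That takes something close to a wholesale swap. A nuclear rim should be distinguishable from filled or textured nuclei at 20×/0.95, and single-line wells give the network known identities to learn from. Occasional errors would barely move the medians, and heavy mixing would tend to pull the nuclear classes together, whereas yours are far apart.

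So, with pre-pandemic sera near baseline, I'd conclude that the serum has spike-binding antibodies and no detectable response to nucleocapsid or the other two. That fits spike-based vaccination, although past infection with waned nucleocapsid antibodies could look the same.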